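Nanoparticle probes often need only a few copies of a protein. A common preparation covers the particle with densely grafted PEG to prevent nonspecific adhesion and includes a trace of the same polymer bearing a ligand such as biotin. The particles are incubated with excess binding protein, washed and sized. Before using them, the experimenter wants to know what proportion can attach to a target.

Choose background PEG distinctly shorter than the tether, such as 3 kDa against 5 kDa, and judge the product by how it binds. Chains of equal length tend to bury a sparse ligand. Even streptavidin may then associate at only 10²–10³ M⁻¹s⁻¹, leaving most particles empty despite a hundredfold excess. Sizing can miss this entirely.

Occupancy follows f = 1 − exp(−kCt), with association constant k, protein concentration C and time t. Equal-length coatings therefore call for micromolar protein.

Add particles slowly to stirred protein across a tenfold concentration series. After washing, match particle concentrations and measure initial capture on a ligand-coated surface, well below the transport limit. Subtract a blocked control. The reference should have protruding ligands and a rate that has levelled off with protein concentration. Mean loading is m = N × (rate/reference rate), where the saturated loading N cannot exceed the ligand count. The empty fraction is exp(−m).

These estimates assume linear capture and rest on limited evidence from gold. Short or sparse coatings may hinder much less, so titrate each new system.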